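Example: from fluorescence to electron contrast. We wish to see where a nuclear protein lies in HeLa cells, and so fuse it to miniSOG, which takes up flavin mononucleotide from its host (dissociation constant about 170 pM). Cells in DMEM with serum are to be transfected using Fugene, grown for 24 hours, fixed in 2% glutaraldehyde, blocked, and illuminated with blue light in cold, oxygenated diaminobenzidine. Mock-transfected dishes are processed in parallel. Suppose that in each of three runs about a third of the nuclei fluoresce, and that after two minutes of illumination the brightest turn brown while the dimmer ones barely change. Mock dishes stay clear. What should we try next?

We should illuminate for longer and then take the browned cells on to electron microscopy. Try roughly four to ten minutes, keeping the diaminobenzidine cold, fresh and oxygenated, and stop when the moderately fluorescent nuclei are light brown. Give the mock dishes the same exposure. Then rinse, post-fix in osmium tetroxide, dehydrate, embed and cut thin sections from the illuminated area.

The pattern is what a working tag should give. Fluorescence in a third of the nuclei is reasonable for transient transfection, and the clear mock dishes tie the deposit to miniSOG. Dimmer nuclei make singlet oxygen more slowly, so they need more time to accumulate polymer. They are worth the wait, because lower expression is more likely to preserve the protein's normal location.

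Could so tight a binder exhaust the cell's FMN, leaving tags empty or flavoproteins starved? That would require demand to outrun supply. DMEM contains about 1 µM riboflavin, or roughly 2 nmol in a 2 ml dish, whereas even 10 µM tag in a million cells amounts to only some 0.02 nmol. The cells have had a whole day to import riboflavin and convert it as the tag accumulated, and the fluorescence itself comes from bound flavin. There is no reason to supplement the medium.

Osmium will make the polymer electron dense, so the protein's location should appear as dark staining absent from neighbouring untransfected nuclei.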